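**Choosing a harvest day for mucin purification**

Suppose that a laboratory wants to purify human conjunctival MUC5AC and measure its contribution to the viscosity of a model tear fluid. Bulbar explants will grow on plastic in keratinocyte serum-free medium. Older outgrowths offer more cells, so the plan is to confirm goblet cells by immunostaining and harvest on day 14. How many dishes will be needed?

The number of dishes depends on their content of full-size MUC5AC, which staining cannot supply. These outgrowths still stain and release lectin-reactive mucin on day 14, yet the transcript is undetectable and the full-size protein has almost disappeared from lysates. A yield estimated from positive cells would be far too optimistic.

Before scaling up, prepare lysates from each donor's fresh dispase-isolated cells and from outgrowths at days 7 and 14. Separate 12 µg of reduced protein per lane on a 3–8% Tris-acetate gel, blot for MUC5AC and quantify the smear near 500 kDa. Divide each outgrowth's signal per microgram by that of the same donor's fresh cells. Exclude smaller bands, which do not reliably follow the falling transcript.

Multiplying this fraction by total protein per dish gives a relative yield for comparing harvest days. Even day 7 needs measuring, because the transcript drops roughly a thousandfold in about a week. Size the preparation from these yields, and if too little remains on either day, purify from fresh cells.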